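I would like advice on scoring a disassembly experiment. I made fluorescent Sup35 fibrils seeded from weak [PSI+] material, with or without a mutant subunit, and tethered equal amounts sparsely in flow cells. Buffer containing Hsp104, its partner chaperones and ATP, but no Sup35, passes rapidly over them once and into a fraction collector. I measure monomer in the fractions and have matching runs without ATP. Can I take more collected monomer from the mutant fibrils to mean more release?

Your rapid, single-pass flow carries monomer away before it can rejoin a fibril. Recapture matters in cells after translation stops, where aggregates drain the soluble pool and extra release may only cancel a decline. Here there is no standing pool to drain, so your straightforward reading is right.

Sum the monomer collected over a fixed interval, subtract the matching run without ATP, and divide by the starting amount of tethered protein. Compare mutant and wild type across independent preparations. A reproducibly larger value means more release under these conditions.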